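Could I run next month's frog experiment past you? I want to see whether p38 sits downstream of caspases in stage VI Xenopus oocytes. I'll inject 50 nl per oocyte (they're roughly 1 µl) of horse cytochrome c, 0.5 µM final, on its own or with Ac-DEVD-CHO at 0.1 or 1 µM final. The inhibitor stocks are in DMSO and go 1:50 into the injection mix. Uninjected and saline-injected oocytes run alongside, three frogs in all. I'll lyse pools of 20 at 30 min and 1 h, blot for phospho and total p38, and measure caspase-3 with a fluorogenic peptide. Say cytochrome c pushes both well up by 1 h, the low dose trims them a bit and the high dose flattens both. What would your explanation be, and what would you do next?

Cytochrome c activates caspase-9 through Apaf-1, which activates caspase-3, and DEVD-CHO blocks caspase-3 and its close relatives. Your dilutions, 1:50 and then about 1:20, leave roughly 0.1% DMSO in the oocyte, too little to be a plausible driver or blocker of p38. Both doses also carry the same amount, so solvent can't explain their different effects.

I'd therefore conclude that cytochrome c activates p38 downstream of caspase activity, probably caspase-3. Next, I'd inject active recombinant caspase-3, with a catalytically dead control, to see whether it is sufficient. Then I'd blot for phospho-MKK3/6 and look for cleavage of an upstream kinase such as MEKK1 to locate the link.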